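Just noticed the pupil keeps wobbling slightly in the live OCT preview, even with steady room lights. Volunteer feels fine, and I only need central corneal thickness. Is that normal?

Yes, that is normal. A slight, continuous change in pupil size under steady light is called hippus, or pupillary unrest, and reflects ordinary fluctuations in the nerve supply to the iris. It is often more noticeable when someone is tired.

It will not affect central corneal thickness, which is measured between the front and back surfaces of the cornea. There is no need to change the lighting or wait for the pupil to settle.

Have the volunteer look at the fixation target, blink once and hold the eye open, then capture with the scan centred on the corneal vertex. Check that the outlines follow both surfaces and average three scans, which should usually agree within about 5 to 10 micrometres. If one stands out, repeat it after a fresh blink.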